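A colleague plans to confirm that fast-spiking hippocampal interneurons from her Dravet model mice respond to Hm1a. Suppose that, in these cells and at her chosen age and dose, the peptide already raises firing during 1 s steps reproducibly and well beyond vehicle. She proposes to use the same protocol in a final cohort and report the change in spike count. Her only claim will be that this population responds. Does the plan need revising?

The plan is sound. The concern with long steps is a false negative. In juvenile CA1 pyramidal cells and oriens interneurons, firing rates can change little even though Hm1a has lowered threshold. Detecting it there calls for a synaptic stimulus fixed at about 50% spike probability, together with threshold from brief pulses.

Her steps already separate peptide from vehicle, as they can in fast-spiking interneurons of Dravet model mice. There is no missed response to recover, and a synaptic series would add work without changing her claim. She should run the cohort in the ordinary way.

1. She should fix the sample size, the criteria for a fast-spiking cell and the exclusion rules beforehand, so that cells are never chosen by how well they respond.
2. She should keep the age, dose, temperature and holding potential at which the assay works for her.
3. Once each recording is stable, she should collect repeated baseline families of 1 s steps, from below rheobase up to strong drive, with recovery time between sweeps.
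4. She should assign slices at random to Hm1a or vehicle, wait the same interval in both, and repeat the identical currents. Each application needs a fresh slice.
5. She should monitor access resistance, bridge balance and holding current, since drift can alter the measurements.
6. She should count spikes blind to treatment and compare the change from baseline between groups, allowing for cells that share an animal.

The time-matched vehicle group matters most, because firing can drift during whole-cell recording with no drug present. An increase beyond that drift supports exactly the statement she wants to make.

I recommend approving the plan, with step spike count as its primary outcome.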